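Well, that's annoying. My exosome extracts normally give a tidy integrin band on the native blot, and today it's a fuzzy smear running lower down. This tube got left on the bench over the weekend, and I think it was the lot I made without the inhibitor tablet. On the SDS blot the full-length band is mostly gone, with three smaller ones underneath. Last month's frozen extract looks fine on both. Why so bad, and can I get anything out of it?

It's almost certainly proteolysis, given the smaller SDS bands and the healthy frozen control. Detergent gives the sample's proteases access to everything, and they had a weekend at room temperature, probably uninhibited. Clipped integrin falls into a mixture of partial complexes, hence the lower smear.

You can't restore it, so don't use this tube for size, abundance or binding measurements. At most, the fragments show that the integrin was present. If that is useful, add inhibitors, heat it in SDS sample buffer and freeze it.

For the repeat, I would do the following:

1. Use last month's extract now, or extract any intact exosomes you have frozen from this batch.
2. Add inhibitor cocktail just before lysis, plus 1 mM fresh PMSF or AEBSF. Choose an EDTA-free tablet, because integrins need divalent cations, and keep your usual calcium and magnesium.
3. Extract on ice for about 30 minutes and clear at 4 °C.
4. Run it that day, or snap freeze single-use aliquots with 10% glycerol and store at -80 °C. Mark inhibitor status on the tubes.
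5. Check a little on an SDS blot beside the good extract. Match the reducing conditions, since several integrin alpha chains normally split into heavy and light chains on reduction.

Even with the tablet, I wouldn't trust an extract after a weekend on the bench.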